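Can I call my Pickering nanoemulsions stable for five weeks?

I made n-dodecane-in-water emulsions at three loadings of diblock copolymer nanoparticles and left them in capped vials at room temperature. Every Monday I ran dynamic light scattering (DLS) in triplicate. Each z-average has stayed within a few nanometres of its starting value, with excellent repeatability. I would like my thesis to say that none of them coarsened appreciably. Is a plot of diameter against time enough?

Best answer: Your oil is what catches my eye. Dodecane is soluble enough in water to undergo Ostwald ripening, and over weeks such emulsions can broaden, or even become bimodal, while the z-average hardly moves. Good repeatability won't protect you. Why DLS misses this is unsettled, and it may not happen in every formulation, so test yours.

Use analytical centrifugation, which separates the sizes that DLS measures together. Run your aged vials now, then remake the emulsions and measure them fresh and weekly. Try 1% v/v droplets in 2 mm cells, stepping from 500 to 4000 rpm. Each creaming velocity v gives a diameter d = √[18ηv/(Δρa)], with η the aqueous viscosity, Δρ the density difference and a the centrifugal acceleration.

Your thesis figure should overlay the volume-weighted cumulative distributions. Give their means and especially their standard deviations, judged against replicate scatter, and look for a second population, particularly at your highest loading.

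If you can't get instrument time, compare your first and last DLS polydispersities. A clear rise indicates broadening. The z-averages alone leave the extent of coarsening undetermined.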